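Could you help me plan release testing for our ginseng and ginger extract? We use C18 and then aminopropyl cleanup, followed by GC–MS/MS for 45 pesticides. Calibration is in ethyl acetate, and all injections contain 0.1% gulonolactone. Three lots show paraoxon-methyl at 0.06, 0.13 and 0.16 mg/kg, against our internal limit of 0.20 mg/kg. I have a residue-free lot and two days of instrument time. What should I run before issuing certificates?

Hold the two higher lots first, as they could really be near 0.26 and 0.32 mg/kg. Under conditions like yours, paraoxon-methyl and fenchlorphos oxon can come out about twofold low, despite the reputation of oxons for enhancement. Gulonolactone acting with the matrix is the suspected cause. That factor has little evidence behind it and does not belong on a certificate.

On day one, spike the clean lot before extraction (C) and after cleanup (B) at 0.05, 0.20 and 0.40 mg/kg, and make equivalent solvent standards (A). Run each in triplicate with and without protectant, subtracting blank responses. C/A is your apparent recovery. If C/B is good but B/A is low, the loss is in the measurement. If B/A recovers without gulonolactone, the protectant is implicated.

On day two, requantify all three lots using protectant-free injections or standards made in blank extract, as those results indicate. Independent spikes at 0.20 mg/kg must give 70–120% recovery with RSD within 20%. Retain the protectant for analytes it helps, which may include profenofos, cyhalothrin and δ-HCH.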